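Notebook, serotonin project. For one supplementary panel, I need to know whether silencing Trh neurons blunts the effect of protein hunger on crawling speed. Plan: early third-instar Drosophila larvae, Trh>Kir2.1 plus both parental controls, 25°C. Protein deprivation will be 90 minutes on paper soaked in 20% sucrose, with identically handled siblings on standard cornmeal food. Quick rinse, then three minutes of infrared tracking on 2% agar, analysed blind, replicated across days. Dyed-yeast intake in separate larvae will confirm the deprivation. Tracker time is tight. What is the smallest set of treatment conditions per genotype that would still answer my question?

Blunting means a smaller difference between fed and deprived larvae in the silenced line than in either parent, so two conditions per genotype is the floor. I can't drop the fed groups, because Kir2.1 may slow crawling by itself. Comparing proportional changes should handle a lower baseline, provided the larvae still move reasonably well.

Does timing force a third group? Ninety minutes won't carry early third instars into wandering, and the siblings age equally, so a time-zero measurement buys little. Hunger shouldn't fade during a rinse and three minutes on plain agar, where there is no protein to eat. Lifelong silencing might allow compensation, but that limits how I word a negative result, and another diet wouldn't resolve it.

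The harder question is what else happens during those ninety minutes. One group sits buried in soft food, while the other crawls over paper in roughly 0.6 molar sucrose, taking in sugar and possibly losing water. By tracking time they could differ in hydration, sugar load and recent activity as well as protein status. A rinse resets none of that, and serotonin could plausibly influence the response to any of it. Increased yeast intake would confirm hunger without showing that hunger caused the speed change. Since the panel will say protein, this matters. Keeping cornmeal and adding a matched group would cost half as much tracker time again, but I don't actually need cornmeal for the comparison.

So I'll run two conditions, 20% sucrose on paper and the same sucrose on paper with a few percent casein mixed in, giving six groups and a test of the genotype by diet interaction. Intact protein adds little osmotic load and won't ferment the sugar as live yeast would. My one precaution is to do the planned dyed-yeast assay on this pair before booking the tracker, in case the larvae eat too little casein to stay sated. The cornmeal comparison might have been harmless, but I'm reasonably sure this swap answers my question better.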